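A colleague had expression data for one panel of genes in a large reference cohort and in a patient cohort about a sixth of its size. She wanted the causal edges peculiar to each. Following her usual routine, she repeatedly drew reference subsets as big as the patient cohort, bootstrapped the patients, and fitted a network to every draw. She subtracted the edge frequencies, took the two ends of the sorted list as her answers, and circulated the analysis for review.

Data like these arise because reference samples accumulate readily while patients are hard to recruit. The bigger cohort then exposes weak edges that the smaller cannot, even when both populations have them. Evening out the numbers is an understandable response, but it suits only one end of her list.

The patient-only end can stay. Its evidence comes from the patients, who were resampled at full size. Reducing the reference cohort tends to lower the frequency being subtracted, and AUROC generally stays level or improves.

The reference-only end should be redone. Its evidence comes from the very cohort she reduced. False differences fade under that treatment, but true ones fade too, and the lost power usually outweighs the benefit.

The revised analysis should run as follows.

1. Retain the full-size patient bootstraps, drawn with replacement. Call the share of fits containing an edge P.
2. Retain the patient-sized reference subsets, confirming that they were drawn without replacement. Call that share Rsub.
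3. Add bootstraps of the reference cohort at its entire size, using the same algorithm and settings, to obtain Rboot.
4. Order reference-only candidates by Rboot − P. This is the change that matters most.
5. Order patient-only candidates by P − Rsub. If precision is the priority, also try P − Rboot, which can be more dependable on that measure.
6. Simulate network pairs with the actual cohort sizes and credible densities, effects and distributions. Assess AUROC and precision-recall area in each direction, for adjacencies and oriented edges.
7. Use those simulations to settle the algorithm and cutoffs, for instance by maximizing F1.

Her report should say that the scores are heuristic and that weak shared edges can still appear reference-only. The advice rests mainly on sparse linear Gaussian networks with size ratios up to ten, so her own simulations are an important check.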